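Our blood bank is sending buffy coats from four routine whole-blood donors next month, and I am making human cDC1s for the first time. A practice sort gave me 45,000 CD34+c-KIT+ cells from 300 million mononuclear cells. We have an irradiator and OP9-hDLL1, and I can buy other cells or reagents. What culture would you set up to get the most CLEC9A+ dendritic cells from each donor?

Progenitors from non-mobilized donors like yours often need stromal support from the outset, so the customary cytokine pre-expansion can fail, and OP9-only feeders support them poorly. Buy human bone marrow mesenchymal stromal cells (MSCs). Used in place of parental OP9, they should give roughly tenfold more live cells, around 100 per progenitor, with cDC1-like cells better represented.

A day early, prepare 45 round-bottom 96-wells per donor, each holding 2,250 MSCs (16 Gy) and 750 OP9-hDLL1 (30 Gy). Use IMDM supplemented with 10% fetal calf serum, antibiotics and 50 µM β-mercaptoethanol. Wash gently the next day and seed 1,000 freshly sorted CD3−CD19−CD34+c-KIT+ cells into each.

Your cytokines, in ng/mL, are FLT3L 100, SCF 5, TPO 5, GM-CSF 5, IL-7 1 and M-CSF 0.5. Feed by half-changes every six to seven days and collect between days 14 and 21. Identify CLEC9A+IRF8+SIRPα− cells, knowing that only some will carry XCR1.

Not every lab finds the same benefit, so include OP9/OP9-hDLL1 wells for your first donor and compare absolute gated counts.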